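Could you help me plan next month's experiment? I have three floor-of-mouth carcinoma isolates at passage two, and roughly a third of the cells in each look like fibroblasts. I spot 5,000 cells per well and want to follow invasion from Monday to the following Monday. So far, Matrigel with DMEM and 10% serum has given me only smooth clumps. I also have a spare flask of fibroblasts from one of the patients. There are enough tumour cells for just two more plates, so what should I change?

Most people would first stir collagen I into the Matrigel. With so many fibroblasts in a tight spot, that risks both plates, because the cells grip the fibres and can crumple the gel by about Saturday. Reducing the dose is no dependable remedy.

Put your spare flask to work instead. Take those fibroblasts to 80–90% confluence in DMEM/F12 containing 10% fetal bovine serum, ideally around passage four. Harvest the medium, clear it by centrifugation and 0.22 µm filtration, and keep it pooled at −80°C. Your invasion feed is this plus an equal volume of complete Endothelial Cell Growth Medium 2.

On Monday, give each well 30 µL of collagen-free Matrigel at 4 mg/mL, wait two hours, and deposit your cells on it in 5 µL. Refeeding every two or three days is my best guess at a schedule.

Experience with this approach is still narrow, so make plate one an untreated rehearsal with all three isolates. Commit plate two once you see irregular outgrowth, intact gels on the second Monday, and no sheet of fibroblasts on the plastic.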